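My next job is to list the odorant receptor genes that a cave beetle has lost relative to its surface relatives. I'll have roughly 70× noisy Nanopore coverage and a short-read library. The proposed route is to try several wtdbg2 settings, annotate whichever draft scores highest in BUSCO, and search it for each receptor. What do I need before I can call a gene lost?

I need to know that the absence isn't just a property of one assembly. In an aphid, wtdbg2 runs with ordinary and homopolymer-compressed seeds can recover different genes despite similar totals. For my beetle, that is a risk to check.

I'll run both `-p 0 -k 17` and `-p 19 -k 0` with `-x ont -L 15000`, relaxing the length cutoff if coverage suffers, and try Flye as well. Then I'll compare BUSCO identifiers and align the drafts, looking for sequence or joins that only the runner-up holds. Every supposedly lost receptor gets searched against all drafts.

If the runs complement each other, I'll use quickmerge with the more complete as query, first trying `-ml 10000` and `-l` near the other's N50. The merge and best single draft get identical polishing and haplotig purging.

I'll annotate the merge only if its lead persists, BUSCO and short-read k-mers show little duplication, and long reads support its joins. Otherwise I'll annotate the best single draft. Either way, a receptor confirmed intact in any draft comes off my loss list.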